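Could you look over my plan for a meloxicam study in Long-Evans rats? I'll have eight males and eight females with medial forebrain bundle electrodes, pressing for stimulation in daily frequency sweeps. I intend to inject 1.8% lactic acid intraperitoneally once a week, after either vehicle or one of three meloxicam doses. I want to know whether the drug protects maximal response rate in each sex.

Before giving any meloxicam, find out in each sex how much acid produces a partial, reversible drop. Once responding is steady, give a few males and females saline, 0.9% and then 1.8%, at 1 ml/kg on different days. Measure maximal rate before and after, and step up gently only if it barely moves.

My reason comes from young Fischer 344 rats, where 1.8% reduces that rate in females but not males. Results differ between labs, and your strain may behave differently, but the check is cheap. If your males don't slow down, even a good analgesic will have nothing to protect. Don't jump to a strong solution for everyone, either. Although 5.4% works in Fischer males, it may suppress the females for weeks.

Clear each rat for its next injection by comparing its baseline with its original one, since a week's rest doesn't guarantee recovery.

If 1.8% affects both sexes about equally and wears off, keep your plan. If it doesn't, look for concentrations giving comparable drops, shared if possible, and analyze the sexes separately if they need different ones.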